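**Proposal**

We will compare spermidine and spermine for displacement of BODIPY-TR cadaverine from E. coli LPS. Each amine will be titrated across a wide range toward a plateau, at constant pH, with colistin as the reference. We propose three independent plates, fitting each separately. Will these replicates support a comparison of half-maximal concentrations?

**Review**

Replication helps only if the high-dose readings are faithful, and compounds that self-associate can lose signal there. Clumping similarly erases a folded protein's core from its NMR spectrum.

In this assay, the concern is long-tailed monoamines, whose fluorescence can fall from about twice their MIC. They probably form mixed micelles with LPS that quench the probe, which makes a fitted plateau misleading.

That process needs a surfactant, however. Spermidine and spermine are small, very water-soluble polyamines with no greasy tail to build such micelles. Keep the wide titration and the three plates. Fit ordinary saturation curves, including the top concentrations, and compare the half-maximal values using their variation between plates.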